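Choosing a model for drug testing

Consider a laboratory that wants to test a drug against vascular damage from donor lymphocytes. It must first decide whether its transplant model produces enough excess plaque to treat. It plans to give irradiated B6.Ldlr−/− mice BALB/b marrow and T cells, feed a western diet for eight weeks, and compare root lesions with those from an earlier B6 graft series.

This comparison could lead the laboratory to discard a useful model. Adding T cells to BALB/b marrow enlarges early lesions in males and females, yet BALB/b recipients can have less plaque than a separate series of B6 recipients. Donor background, run conditions and mismatch itself are each candidate explanations for that gap.

Because experience differs among laboratories, begin with a local check. Transplant both marrows, each with and without its own T cells, in one cohort, and measure plaque, chimerism and cholesterol. Calculate the plaque added by T cells for each donor. The BALB/b increment minus the B6 increment estimates the alloreactive excess available to treat. BALB/b T cells also raise total and VLDL cholesterol, so this excess may arise through lipids, arterial attack or both.

If the marrow-only groups differ, retain them in the drug study. If they agree, a concurrent comparison of the complete grafts is reasonable. In either case, proceed to drug testing only if the BALB/b increment clearly exceeds the B6 increment.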